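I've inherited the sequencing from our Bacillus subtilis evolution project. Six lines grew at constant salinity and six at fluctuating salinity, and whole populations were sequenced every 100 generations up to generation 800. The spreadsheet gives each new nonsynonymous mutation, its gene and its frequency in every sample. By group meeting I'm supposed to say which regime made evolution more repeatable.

The natural first move is to list every gene ever hit in each line and score pairs by Jaccard similarity, shared genes over genes in either. But that counts a mutation glimpsed once as heavily as a sweep. If such blips fall in different genes in different lines, only my denominator grows, and the regime with more blips looks less repeatable.

Could a frequency floor handle it? No, a brief spike clears the floor. Subtracting chance overlap won't either, since that is nearly zero for short lists drawn from thousands of genes.

So I'll count the samples containing each mutation within its line, before grouping by gene, and build one list from everything and another from mutations seen at least twice. For each version I'll report the gap between regimes in mean similarity, shuffling whole lines to test it. If the gap collapses and the lower-scoring regime lost more genes, blips probably explain it. If it holds, they aren't the whole story. I'll also try restoring high-frequency newcomers at generation 800, which couldn't have appeared twice.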